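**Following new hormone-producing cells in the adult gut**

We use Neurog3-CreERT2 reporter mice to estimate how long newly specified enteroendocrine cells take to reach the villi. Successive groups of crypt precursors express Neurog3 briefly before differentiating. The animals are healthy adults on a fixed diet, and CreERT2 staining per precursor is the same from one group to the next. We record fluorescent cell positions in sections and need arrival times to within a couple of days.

1. Review the driver staining. A pulse can favour later cells when they make more Cre while drug lingers. Here successive groups make equal amounts, so ordinary pulse-chase timing applies.
2. Give one tamoxifen dose and call that day zero, because repeated doses would broaden the labelled cohort. Include vehicle controls to reveal background recombination.
3. Collect tissue every two days and score positions along the crypt and villus, so that arrival is bracketed.
4. Report time since dosing, allowing a day or two for the period of drug activity.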